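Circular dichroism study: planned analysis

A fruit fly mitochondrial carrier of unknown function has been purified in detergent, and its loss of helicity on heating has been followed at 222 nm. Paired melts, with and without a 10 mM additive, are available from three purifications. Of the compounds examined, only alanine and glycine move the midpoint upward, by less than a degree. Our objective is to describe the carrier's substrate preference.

Any assignment will depend on how carriers with unrelated substrates respond. These two amino acids can lift unfolding midpoints by half a degree to a degree at 10 mM without being substrates. Neither consistent melts, similar chemistry nor otherwise negative results demonstrate selectivity.

Phosphate, oxoglutarate and dicarboxylate carriers will be melted beside the fly protein, in the same buffer and detergent, with 0, 10 and 50 mM additive. After subtracting each protein's zero-additive midpoint, we will pursue only shifts clearly exceeding those of the comparison carriers. Otherwise, we will report that no convincing candidate emerged.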